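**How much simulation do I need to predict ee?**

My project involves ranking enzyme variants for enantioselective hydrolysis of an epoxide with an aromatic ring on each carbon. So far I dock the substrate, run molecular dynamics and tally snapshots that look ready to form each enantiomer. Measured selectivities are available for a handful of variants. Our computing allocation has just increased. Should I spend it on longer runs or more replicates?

**Best answer**

Spend it on DFT transition states. When large or conjugating groups are attached to the reacting atoms, perfectly converged tallies can be as uninformative as guessing. Selectivity appears to depend on crowding and orbital overlap that arise as the bond forms, a stage ordinary force fields never visit.

Keep as many candidates as you can afford, without filtering on the tallies. For each, extract roughly 300–350 atoms comprising substrate, nucleophile, catalytic residues and surrounding pocket. Set protonation from the mechanism, cap severed bonds with hydrogens and freeze selected edge atoms.

Optimize the reactant complex and both competing transition states at B3LYP-D3(BJ)/6-31G(d,p), trying alternative substrate orientations. Obtain frequencies, zero-point energies and SMD solvation (dielectric constant 4) there too, and add both corrections to 6-311+G(2d,2p) single points. Subtract the wanted transition state's energy from the unwanted one's to get ΔΔE, then use ee ≈ tanh(ΔΔE/2RT). Prefer large positive gaps with reasonable barriers.

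This method's track record is short, so start with your measured variants, covering both preferences. Require it to reproduce the reversals, and let its errors define ties.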